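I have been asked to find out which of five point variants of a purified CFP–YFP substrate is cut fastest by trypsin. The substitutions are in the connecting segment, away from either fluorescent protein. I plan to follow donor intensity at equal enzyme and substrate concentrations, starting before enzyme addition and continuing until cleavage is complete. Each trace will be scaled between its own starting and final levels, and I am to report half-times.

A hasty table of FRET efficiencies could mislead if I based it on one wild-type donor lifetime, since variant constructs can differ even without an acceptor. But I only need half-times, and each trace supplies its own endpoints.

The fraction cleaved is f(t) = [F(t) − F(start)]/[F(end) − F(start)], where F is donor intensity. Any constant offset or brightness factor cancels, so separate donor-only proteins would change nothing. I will run the five digests as planned and rank them by the time at which f reaches 0.5.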